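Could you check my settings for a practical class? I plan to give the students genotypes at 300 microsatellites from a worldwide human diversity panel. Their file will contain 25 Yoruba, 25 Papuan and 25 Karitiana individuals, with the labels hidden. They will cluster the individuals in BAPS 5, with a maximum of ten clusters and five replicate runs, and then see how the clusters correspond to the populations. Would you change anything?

Your file has just 75 people, divided equally among three strongly differentiated populations. That is the kind of sample for which a modest ceiling and a few replicates are right, so your settings can stay.

It would be different if the class were analysing the whole panel. On large, worldwide human microsatellite datasets, BAPS 5 misses clusters when the individual search has a modest maximum. There you would first cluster the sampling sites to get a score to beat, and then start from that partition or push the maximum into the high hundreds. Your extract does not need that treatment merely because it comes from such a panel. It is small, its groups are far apart, and none is a tiny minority.

Have the students run the individual clustering five times with the maximum at ten, writing down the log marginal likelihood each time. Remind them that the least negative value is the best. They should keep that run, uncover the labels, and tabulate cluster against population.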